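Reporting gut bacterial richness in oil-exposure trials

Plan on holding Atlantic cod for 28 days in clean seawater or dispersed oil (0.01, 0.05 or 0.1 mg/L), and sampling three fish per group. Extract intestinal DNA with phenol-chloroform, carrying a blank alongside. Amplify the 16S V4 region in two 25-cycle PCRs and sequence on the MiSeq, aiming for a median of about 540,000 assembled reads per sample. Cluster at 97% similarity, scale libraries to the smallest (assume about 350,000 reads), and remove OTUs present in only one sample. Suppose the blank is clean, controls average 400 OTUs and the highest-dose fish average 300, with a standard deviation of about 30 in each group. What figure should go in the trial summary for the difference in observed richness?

Your comparison would mislead if some step treated exposed and control guts differently, so I started with the oil and the extraction. Oil or dispersant carried over with the intestine could in principle inhibit PCR and lose rare templates. At 0.1 mg/L, however, there is little to carry over, and hydrocarbons partition into the organic phase during phenol-chloroform extraction. Residual phenol can also inhibit PCR, and the extraction can under-recover tough-walled bacteria, but neither should track dose. Reagents and tubes can contribute their own DNA, but your clean blank argues against anything approaching 100 OTUs.

The two PCR rounds add errors and chimeras, which can inflate counts. All samples receive the same cycling, while 97% clustering and removal of single-sample OTUs suppress much of that noise. The latter also discards real taxa unique to one fish, so your figure describes filtered richness. These steps affect the absolute totals, but there is no clear reason for them to create a 25% gap between groups.

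I also considered whether sequencing effort could explain the gap. That would require the exposed fish to be sampled much less deeply, with their detection curves still rising steeply. You have about 350,000 reads per fish for a few hundred OTUs, so a taxon at 0.01% abundance yields about 35 reads. Provided the scaling is done by subsampling or drops counts that fall below one, it also largely removes the advantage of bigger libraries. Depth is an unlikely explanation.

Report about 100 fewer observed OTUs at 0.1 mg/L than in controls, 300 versus 400, or 25% lower richness after 28 days. With three fish per group and standard deviations of 30, the standard error of the difference is about 24, giving a 95% confidence interval of roughly 30 to 170 fewer OTUs.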